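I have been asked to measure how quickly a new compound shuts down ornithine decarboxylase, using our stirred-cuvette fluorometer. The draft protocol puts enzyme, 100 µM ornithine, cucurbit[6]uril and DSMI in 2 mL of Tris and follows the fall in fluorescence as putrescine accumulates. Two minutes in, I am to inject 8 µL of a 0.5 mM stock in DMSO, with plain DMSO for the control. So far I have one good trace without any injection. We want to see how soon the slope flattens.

The injection gives 2 µM compound, but also 0.4% DMSO, or about 56 mM. DMSO binds cucurbit[6]uril weakly, and that much will crowd out a micromolar dye. The fraction of signal left is roughly 1/(1 + DMSO%/0.056), so I would keep about an eighth. The trace would plunge and flatten whether or not the compound worked, and the control would do likewise.

I need about 0.005% DMSO or less in the cuvette. That figure has limited support and depends on the reporter and buffer, so I will first titrate from zero to 0.4% against both the complex and the free dye. Only the complex should dim. At each level, I will subtract the reading with saturating putrescine from the reading without it, and set my limit where that window is still nearly intact.

An aqueous stock would preserve the continuous trace, so I will try that first. A 40 mM DMSO stock would also just meet the limit, if the compound dissolves and survives predilution in buffer for injection.

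Failing both, I will run the reaction in a tube without reporter, dilute timed samples into the cuvette and read each promptly. The minimum dilution is 0.4/0.005, or 80-fold, which means 25 µL in a final 2 mL. That leaves at most 1.25 µM putrescine, and much less early on. Standards with matching ornithine and DMSO will tell me what substrate level, enzyme amount and sampling times are workable. Extra ornithine would make a competitive inhibitor seem weaker. If sensitivity runs out, I can consider derivatising the product with the fluorogenic reagent DAB.

I will use 10 mM Tris if the pH holds, since dilute buffer widens the window, though it cannot stop the competition.

Before trusting any kinetics, I need enzyme-free cuvettes with and without vehicle to show similar brightness and similar drops on adding putrescine. I must also check that the compound itself leaves the reporter bright.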